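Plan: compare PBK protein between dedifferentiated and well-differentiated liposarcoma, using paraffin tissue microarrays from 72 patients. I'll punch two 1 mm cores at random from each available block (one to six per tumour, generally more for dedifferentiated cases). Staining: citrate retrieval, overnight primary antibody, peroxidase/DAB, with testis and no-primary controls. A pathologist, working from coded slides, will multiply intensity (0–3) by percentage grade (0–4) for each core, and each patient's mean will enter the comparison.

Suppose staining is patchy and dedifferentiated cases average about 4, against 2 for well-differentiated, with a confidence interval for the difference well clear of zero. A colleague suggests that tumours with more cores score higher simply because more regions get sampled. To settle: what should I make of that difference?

Let's draw a patchy tumour in which a quarter of the tissue scores 8 and the rest scores 0, giving a true average of 2. With two random cores, we often miss the positive patches and occasionally land on nothing else. With twelve, we usually hit some, but we also collect plenty of negative tissue. Either way, our expected mean is 2.

So extra cores make a patient's score more precise without pushing it upwards. Our colleague would have a point if we took the highest core, called a patient positive on any stained core, or aimed at hot spots. We are doing none of those things. Because we multiply within each core before averaging, the scoring adds no dependence on core number either.

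Next, we can ask whether the blocks themselves are representative. Dedifferentiated tumours often contain well-differentiated areas, and random punches may land there. If those areas stain like ordinary well-differentiated tumours, they shrink our gap. Preferential blocking of solid areas could weight the mean towards the dedifferentiated component, but that would still reflect real staining in that component. It affects how we describe the tissue sampled, without creating a difference from core counts.

We should therefore accept the difference: PBK staining is higher in the sampled dedifferentiated tumours, by about two points, and unequal core numbers do not explain it. We keep one mean per patient and use an interval that allows unequal variances. Since the score is semiquantitative, we shouldn't describe 4 against 2 as twice as much protein.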